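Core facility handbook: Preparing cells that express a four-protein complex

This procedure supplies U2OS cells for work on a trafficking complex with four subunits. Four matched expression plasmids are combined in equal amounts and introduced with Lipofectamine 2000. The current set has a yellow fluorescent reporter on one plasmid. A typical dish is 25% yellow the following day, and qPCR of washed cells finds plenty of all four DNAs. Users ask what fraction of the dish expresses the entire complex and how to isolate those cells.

Reporting 25% would overstate the answer, and sorting on yellow could fill about half the tube with cells missing a subunit. With four plasmids, expect only around a third of cells expressing anything to express everything. The qPCR offers no reassurance, because even non-expressing cells can hold thousands of copies.

1. Put a distinguishable reporter on every plasmid. This matters most, since no reporter can vouch for another plasmid. Avoid channels needed by the later assay, and combine genes onto fewer plasmids if channels run short.
2. Make four single-plasmid transfections, which supply the references for compensation or unmixing.
3. Make four controls that each omit one plasmid, and set the missing reporter's threshold on each. These capture spillover from the other colors. Do not judge by single-transfection brightness, since co-lipofection can roughly halve each signal.
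4. Gate on live singlets, because two partial cells stuck together can look complete. Count or collect only cells above all four thresholds, and report any-positive and all-positive fractions separately.
5. Pilot both fixed total DNA and a full dose of each plasmid. Compare all-positive yield, geometric mean intensity and toxicity, since more DNA is likely to cost viability without rescuing co-expression.
6. Calculate the starting cell number from the all-positive fraction, allowing for sorting losses, so that the collection does not fall short.
7. Rerun sorted cells to verify purity. Assay all-positive, partial and negative populations to see whether activity follows the full set.

For old yellow-only records, estimate the complete fraction as yellow fraction × c / [c + q(1−c)]. Here c is the all-positive share of expressing cells, and q, the yellow share of partial cells, runs from 1/4 to 3/4 for similarly behaving plasmids. With c near one third, 25% becomes a derived estimate of roughly 10–17%.

That value of c comes from one cell line under unoptimized conditions. Efficient transfection may raise it and dim reporters may lower its apparent value, so take yours from step 4.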